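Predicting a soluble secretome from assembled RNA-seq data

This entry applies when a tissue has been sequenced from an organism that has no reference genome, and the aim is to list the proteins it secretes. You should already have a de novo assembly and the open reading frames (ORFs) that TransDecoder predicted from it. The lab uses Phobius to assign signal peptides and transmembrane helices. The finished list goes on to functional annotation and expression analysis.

Unless start sites have been verified, correct them before discarding any protein. TransDecoder may include sequence upstream of the true start codon. This moves a signal peptide away from the N-terminus, where Phobius can misclassify it as a transmembrane helix, so a single pass undercounts secretion.

1. Analyze every ORF with Phobius, whatever its label. "Complete" does not prove that the start is right, and "5′-partial" does not prove that anything is missing.
2. Set aside for repair the proteins that lack a signal peptide but have a helix beginning within approximately 70 residues. This is the pattern that an early start leaves.
3. Locate the closest methionine on the N-terminal side of the helix, so that the hydrophobic core is spared. Trim off all earlier residues and document the change. Where there is none, classify the protein as unresolved.
4. Give the trimmed sequences a second Phobius pass. This is the deciding test, and only a newly predicted signal peptide justifies the new start.
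5. Join both sets of positives, keeping rescues marked. Eliminate helix-containing proteins only at this stage, because doing so sooner removes the very proteins you need to repair.
6. Validate the rescues, as real anchors can resemble signal peptides once truncated. Look for homologs starting near the same position and a matching cleavage site from another predictor. Conservation or proteomic peptides in the trimmed region weigh against the change. Take extra care if candidates were not preselected by homology.
7. Calibrate the search, because it comes from practical observation and has no measured cutoff or false-positive rate. Plot the rescued fraction against initial helix position, and enlarge the window if rescues persist at its edge.
8. Calculate rescued / (rescued + first-pass positives) to estimate the share that one pass would have missed.

This procedure cannot restore a signal peptide that the assembly lacks or identify proteins secreted without one.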